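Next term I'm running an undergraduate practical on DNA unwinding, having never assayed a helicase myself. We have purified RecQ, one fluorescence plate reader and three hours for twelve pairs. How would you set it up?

I'd use a fluorescence assay with a forked DNA carrying a fluorophore on one strand and a quencher opposite it, so that unwinding raises the signal. Order HPLC-purified oligos giving a 20 to 25 base pair duplex with roughly 20 nucleotide arms, with FAM and a dark quencher at the blunt end. Anneal with a 20% excess of quencher strand by heating to 95°C and cooling slowly.

Assuming it's E. coli RecQ, start with 100 µl reactions containing 10 nM fork in 25 mM Tris pH 7.5, 50 mM NaCl, 2 mM magnesium chloride, 1 mM DTT and 0.1 mg/ml BSA. Use black plates at room temperature. Incubate with enzyme for five minutes, then start with 2 mM neutralised ATP plus 100 nM trap, an unlabelled copy of the FAM strand's duplex region that prevents reannealing.

Give each pair one column of eight wells:

- Four contain RecQ at about 1, 3, 10 and 30 nM.
- Two are negative controls, one without ATP and one without enzyme.
- One contains the FAM strand alone, defining 100% unwinding.
- One is a buffer blank.

Allow 30 minutes for briefing, 45 for pipetting, 60 for reading and 45 for analysis. Run three batches of four pairs, adding ATP at the reader with a multichannel pipette. Read every 20 to 30 seconds for ten minutes at 485 nm excitation and 520 nm emission, with the gain fixed so that the 100% well sits below saturation. Students can then plot percentage unwound against time, and initial rate against enzyme concentration.

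Rehearse a few weeks ahead, adjusting the enzyme until the middle concentrations take several minutes to plateau, and save those curves for anyone whose wells fail. On the day, dilute the RecQ yourself, keep student volumes at 5 µl or more and prepare 50% extra of everything. If your reader is too slow for kinetics, stop timed reactions with 20 mM EDTA and read them together.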